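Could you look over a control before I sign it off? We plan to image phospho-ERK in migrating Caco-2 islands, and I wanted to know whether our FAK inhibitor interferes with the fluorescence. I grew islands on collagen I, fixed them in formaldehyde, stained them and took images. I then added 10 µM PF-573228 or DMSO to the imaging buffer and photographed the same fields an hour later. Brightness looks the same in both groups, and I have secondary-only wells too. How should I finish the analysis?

A straightforward before-and-after comparison will do. Subtract the corresponding secondary-only background, divide each field's second intensity by its first, and average the fields within each well. Compare those ratios between drug and DMSO wells, which accounts for bleaching. Also see whether the compound brightened the secondary-only wells. If the confidence intervals for both differences fit within the error you can tolerate, record that there is no meaningful interference at these settings.

The time to be wary of a lone phospho-ERK reading is when the drug reaches cells that are still signaling. Live Caco-2 cells can respond with a marked ERK increase inside an hour, still present the following day, even as they lose FAK phosphorylation and slow down. Yours were fixed before they met the compound, so they could not mount that response. This control needs no overnight sample or knockdown.

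When you move on to treating live islands, measure the direction for yourself at one and 24 hours, because other cell systems show a decrease or no change.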